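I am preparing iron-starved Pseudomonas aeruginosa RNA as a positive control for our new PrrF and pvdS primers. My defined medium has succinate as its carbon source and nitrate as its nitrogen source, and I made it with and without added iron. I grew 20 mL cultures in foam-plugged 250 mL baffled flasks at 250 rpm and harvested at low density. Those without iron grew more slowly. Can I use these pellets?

Yes, go ahead. Omitting iron becomes a problem when cells respire nitrate anaerobically, because they can stall with little induction of PrrF or pvdS. That is when adding calprotectin to replete medium helps. Your thin cultures in shaken baffled flasks had plenty of oxygen, and omission works well aerobically.

Extract RNA from both sets, run RT-qPCR, and normalize to a stable reference gene. Experience differs among laboratories, so confirm that both transcripts are clearly higher without iron before you aliquot the RNA as your control.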